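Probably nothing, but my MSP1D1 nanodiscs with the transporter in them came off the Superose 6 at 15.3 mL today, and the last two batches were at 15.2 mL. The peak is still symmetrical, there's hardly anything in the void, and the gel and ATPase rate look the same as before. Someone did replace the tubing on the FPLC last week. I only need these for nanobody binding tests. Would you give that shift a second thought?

No, I would go ahead with the binding tests. A 0.1 mL shift is within ordinary variation on a 24 mL Superose 6, and new tubing can easily change the volume between the injector and detector by that much. The symmetrical peak, nearly empty void, and unchanged gel and ATPase rate all say that you have the same discs as before.

Pool the peak as usual and note the tubing change, since 15.3 mL may be your new normal. If the replaced section runs from the detector to the fraction collector, check that the delay volume was updated so that your fractions still line up with the trace.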